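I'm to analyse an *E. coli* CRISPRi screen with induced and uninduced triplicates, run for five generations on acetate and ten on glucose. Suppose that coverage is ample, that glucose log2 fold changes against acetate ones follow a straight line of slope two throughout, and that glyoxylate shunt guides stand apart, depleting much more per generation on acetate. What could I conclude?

I'd be imposing a conversion between unequal runs, and a wrong conversion passes its error into whatever I estimate. In these screens, a plateau in depletion can make the shorter condition seem more demanding, while slow knockdown can do the reverse. Such false hits would call for aligning strain doublings by cyclic LOESS and rebuilding the counts.

But that trouble requires the library to depart from proportional scaling. Here the trend is straight at every depletion level, and its slope equals ten divided by five. The conversion is the one the data themselves support.

So I'll keep the original counts, use generations as a linear exposure, zero when uninduced, and test the interaction as usual. If the shunt genes pass, I can conclude that knocking them down costs more per generation on acetate.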